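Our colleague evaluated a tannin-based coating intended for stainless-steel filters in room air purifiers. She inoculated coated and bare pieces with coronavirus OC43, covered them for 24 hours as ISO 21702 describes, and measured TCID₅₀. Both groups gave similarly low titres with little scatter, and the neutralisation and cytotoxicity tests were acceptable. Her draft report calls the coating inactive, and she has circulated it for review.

Repeat the test with a time-matched plastic control before calling this coating inactive. Bare steel filter can lower recoverable OC43 by upwards of four log over a day of wet contact. The draft shows only that the coating did not outperform steel, and tight replicates cannot tell us whether both surfaces were active or neither was.

1. Examine the existing absolute titres. A loss on bare pieces well beyond 1 log, or values near the detection limit, supports repeating. Check the standard's minimum recovery for incubated controls.

2. Run coated and bare pieces beside at least three empty sterile plastic dishes, with the same inoculum, film, incubation and recovery. Recover additional bare pieces immediately.

3. Calculate mean log₁₀ titres per cm² for that baseline (U₀), plastic (P), bare steel (U) and coated steel (C). Tabulate background decay (U₀ − P), substrate activity (P − U), coated article activity (P − C) and standard reduction (U − C).

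4. Compare U with P, because this decides the interpretation. If they are close and comfortably measurable, her comparison stands. If both collapse, shorten the exposure. If U is far lower, suspect the steel.

5. For active steel, place 75 µL of virus on coated and bare 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Steel can be inactive in this format while a coating still works. Verify that U remains near P before assigning U − C to the coating.

The revised report should mark P − C as a departure from the standard and acknowledge that exposed metal may contribute. An active coated filter might still be worse than a bare one, and unrecovered virus may have been retained as well as inactivated. Evidence for the steel effect is limited to one filter material and does not extend to every virus, so she should restrict her conclusion to the combinations she tests.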